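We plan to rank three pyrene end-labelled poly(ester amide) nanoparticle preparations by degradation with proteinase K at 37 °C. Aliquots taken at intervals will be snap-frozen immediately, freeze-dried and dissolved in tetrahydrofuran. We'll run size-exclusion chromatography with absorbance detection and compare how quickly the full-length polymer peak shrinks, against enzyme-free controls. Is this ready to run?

Digestion continuing after sampling would be the first concern, but immediate freezing covers that.

Following breakdown through a label can mislead when the signal depends on the label's neighbourhood, which needn't change in step with cleavage. In aqueous dispersions of these particles, pyrene's I_III/I_I rises from a water-like 0.61 to 0.67–0.69, peaks before degradation ends, and can partly fall back, possibly through fragment aggregation. People using that ratio have to compare times to the peak.

That difficulty requires an emission ratio measured among particles and fragments in water. You dissolve everything in one solvent and separate chains by size, with pyrene serving only to make them visible. Cut chains won't return to the full-length peak.

Go ahead as planned. Integrate that peak, divide by its starting area, and rank the preparations by how fast it disappears.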